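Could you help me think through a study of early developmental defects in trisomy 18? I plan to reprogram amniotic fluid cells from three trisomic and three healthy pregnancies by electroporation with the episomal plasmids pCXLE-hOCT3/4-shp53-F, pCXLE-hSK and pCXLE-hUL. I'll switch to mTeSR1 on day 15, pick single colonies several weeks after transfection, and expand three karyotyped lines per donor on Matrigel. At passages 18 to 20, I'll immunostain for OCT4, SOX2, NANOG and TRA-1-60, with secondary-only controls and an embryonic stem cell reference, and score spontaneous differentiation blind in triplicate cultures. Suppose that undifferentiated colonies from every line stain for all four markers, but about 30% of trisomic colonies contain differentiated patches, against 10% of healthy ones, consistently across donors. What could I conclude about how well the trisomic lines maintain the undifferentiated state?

The staining and the patch counts measure different things. Staining shows that a line can produce undifferentiated cells, whereas the frequency of differentiated patches shows how reliably cells stay that way. Positive markers and increased differentiation are therefore compatible.

One concern is that retained or integrated plasmids could supply OCT4 and SOX2, along with p53 knockdown, and alter both readouts. However, these episomes are progressively lost during division, and most clones should be clear by passages 18 to 20. NANOG and TRA-1-60 are not encoded by the plasmids, so their staining reflects the cells' own programme. An occasional clone may retain vector, but producing a consistent threefold difference would require retention to track with genotype across nine independently picked lines per group. That is unlikely, and PCR for EBNA1 or the vector backbone would readily identify exceptions.

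Another concern is that trisomic cultures can lose the extra chromosome and become mosaic. Karyotyping makes extensive loss unlikely, provided that it is done near the passages scored. A small disomic population would also tend to dilute a trisomy effect, so it is a poor explanation for the excess differentiation.

The supported conclusion is that the trisomic lines establish undifferentiated colonies with the expected markers, but maintain that state less reliably than healthy lines in mTeSR1 on Matrigel, with about three times as many colonies showing spontaneous differentiation. Consistency across donors makes trisomy 18 the likeliest cause. The defect is partial, since about 70% of trisomic colonies remain free of patches. These results do not establish its mechanism, the lines' capacity to form all three germ layers, or whether the same instability occurs in embryos.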